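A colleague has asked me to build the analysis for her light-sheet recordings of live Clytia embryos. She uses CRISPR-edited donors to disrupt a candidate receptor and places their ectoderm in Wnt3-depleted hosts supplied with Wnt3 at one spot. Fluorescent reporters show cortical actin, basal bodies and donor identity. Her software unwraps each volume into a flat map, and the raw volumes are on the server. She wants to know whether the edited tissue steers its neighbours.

Changing to CRISPR and light-sheet imaging leaves the surgery in place. A piece that only partly joins the epithelium can serve as an aboral pole by itself, with the host passing that orientation across many cells. Unwrapping removes the height information I need to recognise this, so I must begin with the raw volumes.

1. I'll request control grafts differing only in the guide RNA. Healing fails intermittently, so a few tidy examples won't reassure me.
2. I'll check that mounting hasn't compressed the embryos, then reconstruct their actin surfaces. Ungrafted regions will give me normal height and cell elongation.
3. With basal bodies hidden, I'll flag every graft that projects outwards, forms a radial rosette, or has a smooth boundary with donor and host cells stretched around it. This is the decision that matters most.
4. I'll draw conclusions about the receptor solely from flush, unflagged grafts. The others get a separate analysis and a frequency for each treatment, because editing might itself hinder integration.
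5. I'll measure each graft's distance from the Wnt3 spot. Close to it, even core polarity defects can fail to reverse neighbours, so a negative tells me little.
6. In the local apical plane, I'll calculate atan2(Δy, Δx) from centroid to basal body, with oral as zero. Offsets below 1 µm count as unpolarised. Each embryo contributes a circular mean and spread for the graft and its oral, lateral and aboral surroundings.
7. I'll read flanks, border and shape together, since either cause reverses cells behind the graft. An artefactual pole is radial and continuous across the border, with cells' aboral sides facing inwards. Core polarity loss spares oral and lateral neighbours.
8. I'll ask for morpholino and tracer injections into one blastomere at about sixteen cells. A real effect should survive in flat tissue.

These signatures have little replication behind them, and this receptor could behave differently. A pole around well-integrated edited grafts that matched controls lack would deserve following up.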